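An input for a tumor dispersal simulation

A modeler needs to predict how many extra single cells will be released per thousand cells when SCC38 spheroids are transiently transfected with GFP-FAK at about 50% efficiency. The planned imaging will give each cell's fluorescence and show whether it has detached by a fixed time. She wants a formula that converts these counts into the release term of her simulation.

The usual estimate subtracts the detached fraction of negative cells from that of positive cells, and here it has the wrong sign. GFP-FAK transfection promotes shedding in this line, but mostly negative cells leave. Following the counts shows what to use instead.

1. Define D as cells detached divided by cells counted. Let P and N be its values for positive and negative cells in the test spheroids, and let f be the positive fraction. Every cell belongs to one group, so D(test) = fP + (1 − f)N.

2. Grow separate GFP-only spheroids matched for size and transfection efficiency, and call their values P₀ and N₀. With the same f, D(control) = fP₀ + (1 − f)N₀.

3. Subtract to obtain the effect of transfecting with the kinase: Δ = f(P − P₀) + (1 − f)(N − N₀). Unlike a ratio, this remains defined when the controls shed nothing.

4. The internal comparison makes two assumptions. One is that the reporter alone makes no difference, so P₀ = N₀. The other is that negative cells are unaffected, so N = N₀. Together they reduce Δ to f(P − N).

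5. The second assumption fails here. Both control values are near zero, P is small, and N exceeds P. Thus f(P − N) is negative, while Δ is positive and comes mainly from the very term that was assumed to vanish. Influence from expressing neighbors is the likely reason that N rises, but no step in calculating Δ relies on that explanation.

6. Calculate D(test) − D(control), P − P₀ and N − N₀ for each independent transfection, and average each across transfections. These values apply at the measured efficiency and time point.

The modeler should enter 1,000 times the mean overall difference as the extra release per thousand cells, and use the two weighted terms in step 3 to divide it between positive and negative cells.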